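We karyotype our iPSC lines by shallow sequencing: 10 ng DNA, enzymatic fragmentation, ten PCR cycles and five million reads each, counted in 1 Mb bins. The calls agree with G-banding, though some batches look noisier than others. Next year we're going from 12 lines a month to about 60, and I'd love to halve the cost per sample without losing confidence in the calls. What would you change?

I'd cut reads and reaction volumes, starting with whichever costs you more.

1. Downsample existing data to 2.5, 2 and 1 million reads, including abnormal lines and noisy batches. Two million gives roughly 600 per bin, ample for whole chromosomes and arms.
2. Trial half-volume preps, keeping 10 ng and trying eight cycles.
3. Pool monthly with unique dual indexes and short single-end reads.
4. Standardise extraction, use EDTA-free buffer for consistent fragmentation, and correct for GC against your normal lines. Batch noise at five million reads probably reflects preparation.
5. Validate with 10%, 20% and 30% abnormal DNA mixtures, then include a control in every batch.

Keep five million reads where low-level mosaicism matters. Before banking, add ddPCR for 20q11.21, since this common gain can escape both 1 Mb bins and G-banding.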